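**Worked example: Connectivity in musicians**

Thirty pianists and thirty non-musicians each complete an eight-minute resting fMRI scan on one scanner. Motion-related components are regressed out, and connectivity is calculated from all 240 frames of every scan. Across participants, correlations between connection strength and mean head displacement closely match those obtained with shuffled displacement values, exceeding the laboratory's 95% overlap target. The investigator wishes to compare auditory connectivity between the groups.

Data like these arise when denoising subtracts estimated artefacts while leaving each time series at its full length. Other pipelines scrub, meaning that they delete contaminated frames. Mean displacement over the survivors then omits the worst movements and says nothing of how much was lost, so connectivity must also be tested against the number scrubbed and the proportion retained.

Here everyone contributes all 240 frames. There is no data loss to test, and the average includes every movement recorded. The completed motion check is appropriate, and the investigator should proceed with the group comparison.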